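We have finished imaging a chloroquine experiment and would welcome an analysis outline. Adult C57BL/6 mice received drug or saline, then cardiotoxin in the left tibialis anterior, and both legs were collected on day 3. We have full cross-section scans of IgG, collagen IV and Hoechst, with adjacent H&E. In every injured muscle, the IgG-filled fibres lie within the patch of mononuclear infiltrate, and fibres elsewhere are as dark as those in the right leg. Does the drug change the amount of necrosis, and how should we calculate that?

Conventional counting of IgG-positive fibres suits these sections. Interfering with autophagy can complicate that readout when IgG enters otherwise normal fibres beyond the inflamed area, because such fibres may survive and would be miscounted as dead. Your full scans show uptake confined to the infiltrate in both groups, so you can proceed in the ordinary way.

1. Have someone code the files so that the scorer cannot tell drug from saline. Use sections from a comparable level of each muscle, and exclude folds and tears by the same rule throughout.
2. Establish the IgG threshold from the uninjured right legs of each group, and fix it before scoring the injured legs.
3. Outline fibres with the collagen IV channel across the complete section. Check automated outlines by eye within the lesion, where crowded cells can confuse the software.
4. Count fibres above the threshold as necrotic. Consult the adjacent H&E for unclear profiles, and record regenerating fibres and any that remain ambiguous in their own columns.
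5. Calculate percentage necrotic as 100 × IgG-positive fibres / all fibres in the section. If you have several sections from one muscle, average them to obtain a single value.
6. Trace the infiltrated patch and record its area. Divide the necrotic count by this area to obtain a density, which helps distinguish a larger lesion from one more tightly packed with dead fibres.
7. Decode the files and compare the groups with the mouse as the experimental unit. Show individual animals and give the difference with its confidence interval.

Describe the result as necrosis present on day 3. If the chloroquine group has more, that could reflect either additional fibre death or slower removal of dead fibres, so allow for both in your wording. The images you already have are sufficient for this comparison, and you do not need another cohort to justify the count.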